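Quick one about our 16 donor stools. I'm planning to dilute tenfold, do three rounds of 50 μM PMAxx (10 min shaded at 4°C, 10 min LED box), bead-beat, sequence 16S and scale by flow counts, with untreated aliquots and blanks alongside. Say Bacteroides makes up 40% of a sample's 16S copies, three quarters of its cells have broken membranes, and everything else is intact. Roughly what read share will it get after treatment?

Sequencing reports each taxon's share of the amplifiable 16S copies. Of every 100 starting copies, 30 belong to damaged Bacteroides, 10 to intact Bacteroides and 60 to other intact organisms. Complete suppression of the damaged fraction leaves 10 copies out of 70, because the denominator shrinks too.

The main concern is that stool solids bind dye and block light, letting damaged cells pass as intact. Total failure would leave Bacteroides at 40%, just as if none of its cells were damaged. Suppressing only half the exposed DNA would give 25 out of 85, or 29%, while 90% suppression would give 13 out of 73, or 18%. The failure must therefore be substantial to hide the drop.

A tenfold suspension is still turbid, but dilution reduces the interference, and three rounds replenish the dye and give shaded cells further chances of exposure as the sample is remixed. As a rough illustration, even 70% suppression per round would leave only about 3% of the exposed DNA amplifiable, giving a share near 15%. A small residue is more likely than wholesale masking.

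Bacteroides should therefore receive roughly 14% of the reads, perhaps a few points higher, against 40% untreated, assuming comparable extraction and amplification across taxa. The other taxa will together rise to about 86%. Scaling by flow counts changes the absolute abundances but not these read shares.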